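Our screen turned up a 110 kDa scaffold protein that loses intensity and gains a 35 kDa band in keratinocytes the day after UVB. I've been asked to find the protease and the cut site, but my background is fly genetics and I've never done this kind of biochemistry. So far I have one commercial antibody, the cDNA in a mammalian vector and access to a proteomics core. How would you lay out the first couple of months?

I'd test caspases first, since UVB triggers keratinocyte apoptosis. Spend two weeks confirming that siRNA against the antibody's target region removes both bands and running a 0 to 24 hour time course alongside cleaved PARP. Always collect floating cells. Check for internal promoters too, since DNA damage can induce short isoforms that mimic fragments.

In weeks three and four, pretreat with 20 to 50 µM Z-VAD-FMK, trying calpain and cathepsin inhibitors if that fails. Meanwhile, tag your cDNA with FLAG and HA at opposite ends. Fragment sizes and your antibody's epitope will roughly locate the cut. If no tagged fragments appear, knock out an early exon before mapping. A 35 kDa band that persists without the full-length protein cannot be its fragment.

In month two, if cleavage holds up, immunoprecipitate the C-terminal fragment and have the core identify its new N-terminus, consulting them beforehand about amounts. Mutate the candidate residue (aspartate to alanine for caspases) and show that cleavage disappears on a tag blot. Then identify the enzyme by knockdown and digestion with recombinant protease, starting with caspase-3.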